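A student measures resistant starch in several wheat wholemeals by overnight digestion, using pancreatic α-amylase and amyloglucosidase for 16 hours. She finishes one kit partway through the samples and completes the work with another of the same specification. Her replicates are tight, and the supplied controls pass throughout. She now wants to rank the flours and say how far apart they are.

The second kit may contain a different lot of α-amylase.

**1. Why are her quality checks insufficient?**

Lots with equal labelled activity can give up to roughly twofold differences on the same wholemeal, and larger shifts have not been ruled out. Kit controls and purified starch may hardly move, while tight replicates show only precision. Something in wholemeal may hinder certain lots, although that explanation is unproven.

**2. Can she rescale the earlier results using one reference flour?**

She cannot, because each flour may shift differently. She should test identical flours with both lots over several runs, holding other reagents constant. For each flour, she calculates ln(new result / old result) per run, then exponentiates the mean and its confidence limits. A common correction is justified only if these factors agree across flours.

**3. Would rerunning everything together settle the fold differences?**

It would establish them for that lot alone, since unequal shifts do not cancel in a ratio. She should repeat the whole comparison with another lot, report both if they differ, and keep only their shared conclusions.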